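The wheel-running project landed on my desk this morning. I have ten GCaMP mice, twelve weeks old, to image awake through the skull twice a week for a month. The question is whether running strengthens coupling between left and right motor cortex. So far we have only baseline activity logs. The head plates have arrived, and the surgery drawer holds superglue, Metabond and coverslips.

What I really need is the same pixels visible on both sides at every session. One bubble over left motor cortex costs me its partner on the right too. Both adhesives in the drawer start setting whether I am ready or not, and drying blemishes may show up after I can do anything about them.

I will order NOA61, because it waits for UV light. After gluing the plate, I will allow ten minutes, put a small bead mid-skull, lay the glass on it, and top up from the sides. Then comes the part I must not rush, which is chasing out every bubble under the microscope. With the eyes covered, I can cure for two to five minutes at 310–330 nm, having tried our lamp on a spare drop.

Should I clear the bone first? I see no reason to. EDTA is unlikely to reveal more vessels, and urea with detergent would probably turn cloudy mid-experiment.

Not every lab finds the same advantage, so I will start with two mice and log their obscured area weekly.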